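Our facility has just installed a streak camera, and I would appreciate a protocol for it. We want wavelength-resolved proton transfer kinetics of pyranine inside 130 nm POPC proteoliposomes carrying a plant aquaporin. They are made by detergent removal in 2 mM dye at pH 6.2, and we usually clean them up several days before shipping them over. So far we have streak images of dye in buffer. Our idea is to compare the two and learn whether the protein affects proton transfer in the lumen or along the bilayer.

Add a protein-free vesicle sample before anything else. Enclosure in POPC can by itself cut pyranine's rate from about 9 ns⁻¹ to around 5, and your comparison would attribute that to aquaporin. The probable explanation is contact with the inner leaflet, whose lipids far outnumber the dye even in a lumen this wide.

1. Take the blank vesicles through the same loading and detergent removal. Judge every protein effect against them.
2. Bring columns to the facility and gel-filter shortly before imaging. The camera cannot tell which side of the membrane light came from, and leaked dye makes the kinetics look more like plain water.
3. Excite close to 400 nm and integrate each image over 440–470 nm to follow the protonated form. Your pH is suitable, as it lies below the enclosed dye's pKa of roughly 7.
4. Record the instrument response on the same sweep range, and include it when fitting the initial fall. Seed the rate at 5 ns⁻¹ and let it vary between 2 and 12 ns⁻¹. This gives an effective value, to which both free and lipid-associated molecules may contribute.
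5. Examine recombination separately on a longer sweep. Convert the intensity I(t) using p(t) ∝ I(t)exp(t/τ), with τ ≈ 5.5 ns. On logarithmic axes, the late slope is near −d/2, where d is the dimensionality of diffusion. Proton capture by buffer can bend this tail.
6. Image free dye and blank vesicles before and after filtration, all at one buffer composition and pH. Expect marked slowing only after filtration. If it is missing, investigate vesicle integrity and column performance first.

Treat 5 ns⁻¹ as a lightly supported first guess, and remeasure if you change buffer or add anionic lipid. You can probe the assumed binding through anisotropy and by altering salt and dye concentration.

Your bilayer question needs a separate preparation with lipid-tethered pyranine. Lumenal dye can overlook large changes at the interface, even though the membrane seems to slow it.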